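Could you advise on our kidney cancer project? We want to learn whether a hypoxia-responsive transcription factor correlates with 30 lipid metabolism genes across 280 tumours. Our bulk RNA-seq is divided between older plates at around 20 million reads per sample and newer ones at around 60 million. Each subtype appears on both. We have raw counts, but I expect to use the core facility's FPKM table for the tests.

Many genes in tumour RNA-seq have counts that aren't proportional to library size. FPKM therefore leaves trends, and pooling periods like yours produces false correlations and hides genuine ones, however good the PCA looks.

Give RUV-III the full log count matrix and control genes dominated by unwanted variation. Make pseudo-replicates by averaging at least two or three same-subtype tumours per plate and linking each subtype's averages across plates. Tune the number of factors until library-size dependence falls with known biology intact. Test your 30 pairs on those gene-by-gene corrected values.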